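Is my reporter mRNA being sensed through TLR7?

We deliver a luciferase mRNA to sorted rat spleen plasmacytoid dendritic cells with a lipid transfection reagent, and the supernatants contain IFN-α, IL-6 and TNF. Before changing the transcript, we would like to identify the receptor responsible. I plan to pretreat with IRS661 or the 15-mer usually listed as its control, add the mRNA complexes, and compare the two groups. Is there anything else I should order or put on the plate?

Replace the 15-mer with a scramble of IRS661, and test that scramble for activity of its own, including in wells without mRNA. At 1 µM, the usual control can make mouse pDCs secrete IL-6 and IFN-α without any agonist. It can also increase agonist-driven IL-6 while leaving agonist-driven IFN-α almost unchanged. Your two-group design would count any such stimulation as extra inhibition by IRS661. This evidence comes from a single laboratory and the mechanism is unknown, so you will have to find out how rat cells behave.

1. Order a fully phosphorothioated 20-mer with the same base composition as IRS661. It should lack the 5′ inhibitory motif, and the shuffling should create no CpG dinucleotides or guanine runs. Choose a previously tested scramble or screen two.
2. Use both oligos at 1 µM to begin with. Revalidate if you go higher, since a control with this backbone can become inhibitory at several micromolar.
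3. Set up nine conditions by crossing vehicle, scramble and IRS661 with medium, lipid alone and complexed mRNA. The first two backgrounds expose stimulation by the oligos themselves.
4. Measure all three cytokines in every condition, because passing on one says little about the others.
5. Accept the scramble only if it remains at baseline without mRNA and matches vehicle with mRNA. Across independent cell preparations, the stimulated scramble-to-vehicle ratio should be near one, with uncertainty much smaller than the effect you hope to detect. Replace a scramble that stimulates. If it inhibits, titrate down, keeping the oligos equimolar.
6. Subtract the unstimulated vehicle baseline from each response and calculate inhibition as 1 − (IRS661 response / vehicle response). Repeat with the scramble as the denominator.

The two estimates should agree. If they do not, the control is shaping your conclusion, and you should resolve that before redesigning the transcript.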